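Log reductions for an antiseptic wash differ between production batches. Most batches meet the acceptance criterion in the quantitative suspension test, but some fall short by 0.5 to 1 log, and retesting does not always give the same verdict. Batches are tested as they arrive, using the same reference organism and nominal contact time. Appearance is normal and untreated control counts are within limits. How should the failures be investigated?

Start by testing passing and failing batches side by side, because run-to-run test variation is the likeliest cause. Testing on arrival confounds batch with day, and verdicts that change on retest suggest assay noise around a product with little margin.

Take retained samples of two passing and two failing batches, code them, and test all four in duplicate on three days, in random order with one shared inoculum per day. If they rise and fall together, the method is responsible. If the same batches stay low, the difference is real. Poor agreement between duplicates points to handling or sampling.

Then follow up the relevant causes, listed here with the likeliest first:

1. Inoculum susceptibility may vary, even with normal control counts. Standardize passage number, culture age, medium and suspension holding time, and disperse clumps.

2. Exposure conditions may drift. Equilibrate everything to within 1°C of target, time contact to within five seconds, and standardize mixing, soil and water hardness. Dispense viscous wash by weight or positive displacement.

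3. Neutralization or counting may be inconsistent. Revalidate the neutralizer at the highest product concentration, since continued killing would make the passes the misleading results. Check whether verdicts rest on just a few colonies, and plate more volume or use membrane filtration if so.

4. Batches may really differ. Compare active content, pH, raw material lots and mixing records. If active content is normal, make lab batches with the suspect surfactant or thickener lots, since these can reduce the available active.

If every batch hovers near the limit after tightening the method, the formulation needs more margin. Testing at a shorter contact time or greater dilution can also reveal differences hidden by complete kill.

Meanwhile, hold the affected batches and retain every valid result rather than retesting until one passes. For future release tests, include a retained reference batch in each run and fix the replicate number and decision rule beforehand.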